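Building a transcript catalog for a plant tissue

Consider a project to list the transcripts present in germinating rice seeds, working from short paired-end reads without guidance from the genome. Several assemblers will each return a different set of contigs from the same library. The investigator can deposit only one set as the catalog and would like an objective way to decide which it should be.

Short-read assemblies of model plants and animals are ranked almost oppositely, on average, by the two standard read-based scores. RSEM-EVAL values completeness and tolerates heavy duplication, while TransRate values leanness and tolerates fragmentation. Choosing a score therefore goes far toward choosing the catalog. Experience varies between laboratories, and the scores can agree, so rank your own candidates under both with the same reads and length cutoff. When they disagree, count genes nearly spanned by one contig, separately compare duplication of normally single-copy genes, and base the selection on those two measures.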